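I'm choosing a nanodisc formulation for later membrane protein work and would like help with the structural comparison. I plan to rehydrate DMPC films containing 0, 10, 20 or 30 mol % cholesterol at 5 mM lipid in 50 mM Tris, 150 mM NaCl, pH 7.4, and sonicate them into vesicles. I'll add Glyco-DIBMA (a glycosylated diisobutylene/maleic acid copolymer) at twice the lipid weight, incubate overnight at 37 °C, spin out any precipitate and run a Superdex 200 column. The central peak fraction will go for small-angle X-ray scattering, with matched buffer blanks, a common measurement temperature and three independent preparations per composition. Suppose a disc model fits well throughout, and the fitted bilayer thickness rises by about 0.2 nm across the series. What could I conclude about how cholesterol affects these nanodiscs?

Your percentages describe the films, and the discs may differ. Cholesterol-rich membrane is tightly packed and resists polymer insertion, so Glyco-DIBMA could preferentially extract DMPC, leaving cholesterol in the pellet or void fraction. This matters because 30 mol % cholesterol thickens fluid DMPC by roughly 0.5 nm or more. Your 0.2 nm could reflect either limited incorporation or a weaker response within discs, and a good SAXS fit cannot separate these.

If the rise exceeds variation between preparations, you can conclude that cholesterol-richer starting mixtures yield slightly thicker discs. Before attributing that to a particular cholesterol content or choosing a formulation, assay cholesterol and phospholipid in the peak fractions and plot thickness against their measured ratio.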